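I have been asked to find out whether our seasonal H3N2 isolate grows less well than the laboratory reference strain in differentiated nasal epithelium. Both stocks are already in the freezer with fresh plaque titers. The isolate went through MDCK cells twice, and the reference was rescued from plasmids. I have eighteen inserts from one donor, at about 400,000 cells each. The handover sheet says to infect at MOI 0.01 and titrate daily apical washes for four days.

One stock was passaged and the other rescued, so equal PFU may deliver unequal loads of defective interfering particles. Plaque counts miss these, yet they compete with intact virus and can trigger interferon. Even at 0.01, they could make a healthy strain look weak.

I will run both viruses at 0.001, 0.01 and 0.1 in triplicate, which means 400, 4,000 and 40,000 PFU per insert. I am naming 0.001 as the primary comparison now. If it leaves any insert uninfected, I will triple it for both strains.

I will test log titers for a strain-by-dose interaction, treating washes from one insert as repeated measures. A gap before the plateau at every dose would support a strain difference. If the isolate keeps up at 0.001 and flattens at higher doses, its stock is probably responsible. I would then repeat both extremes with an independent stock. A gap confined to 0.001 could reflect real differences in spread.

The evidence for that anchor dose is thin, so my own curves must confirm it.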